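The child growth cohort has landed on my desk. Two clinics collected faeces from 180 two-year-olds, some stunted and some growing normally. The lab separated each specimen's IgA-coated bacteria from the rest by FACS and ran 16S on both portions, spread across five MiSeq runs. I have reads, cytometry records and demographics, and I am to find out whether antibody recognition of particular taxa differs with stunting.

I should adjust every comparison for how unevenly each child's two portions were sequenced. Cutting all libraries to the same size feels sufficient, yet the original disparity can persist in the scores, creating a stunting effect or hiding one. Perhaps shallow libraries lose rare variants during denoising. That is only a likely story, so my own data must show whether the problem is present and which way it runs.

First, ahead of any subsampling, I will store rel_depth = log2(coated reads / uncoated reads) and chart it by growth status and run. Values near zero throughout would mean adjustment changes little. Two nearly separate clouds would mean asking for resequencing, or stating that depth and growth cannot be told apart.

Second, I will rarefy, convert to proportions, add a pseudocount, and work out −(log pos − log neg) / (log pos + log neg), with pos as the coated portion. A taxon goes if any run lacks it in at least three quarters of children.

Third comes PERMANOVA on Euclidean distances between these index profiles. I will examine rel_depth and run, and only afterwards stunting, restricting permutations to within runs.

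Fourth is the central model, fitted taxon by taxon with Benjamini–Hochberg correction:

index ~ stunting + rel_depth + run + clinic + age + sex

The index is nowhere near normal, so I will bootstrap the hits and see whether the runs agree on direction. I can't count on ComBat to do this job.

Fifth, I will try to break each finding. Does it slope with rel_depth inside either group? Does it last among children with comparable imbalance, with zeros removed, and as log2(pos/neg) with half a read added? Is it an environmental organism, apparently uncoated and varying by run, that suggests contamination?

Finally, I will set rel_depth beside the sorted event counts and percentage coated. Some imbalance could be biological, so my table will list estimates before and after adjustment.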